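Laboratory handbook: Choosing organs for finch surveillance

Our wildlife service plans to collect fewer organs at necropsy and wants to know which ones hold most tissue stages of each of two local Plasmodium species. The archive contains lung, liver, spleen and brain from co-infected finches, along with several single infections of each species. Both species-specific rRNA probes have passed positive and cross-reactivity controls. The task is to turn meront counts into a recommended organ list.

Check the combined species counts against a genus-wide probe in every block before dropping any organ. A species probe can pass its controls and still miss meronts, so an organ that seems to hold little of one parasite may be well worth collecting.

1. Cut four consecutive thin sections. Use the first species probe, the genus probe, the second species probe, and haematoxylin and eosin, in that order, so both species sections adjoin the reference. Skip no blocks, because losses are irregular.

2. Treat several single infections of each species identically. Dividing species density by genus density estimates each probe's relative sensitivity.

3. Count meronts per unit area in matching regions to obtain species densities A and B and genus density G. Omit blood stages, which sit inside vessels and are no larger than blood cells, because they reflect circulating infection.

4. Tabulate A/G, B/G and the unassigned fraction, 1 − (A + B)/G, by organ. Count replicate genus sections to learn what sampling alone produces.

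5. Where A + B matches G, accept the densities and the share A/(A + B). Where it is clearly higher, investigate cross-hybridization or faint genus staining.

6. Where it is lower, give the first species a share between A/G and 1 − B/G, which means a density between A and G − B. Never allocate the remainder proportionally, since it may all belong to one species. Predominance needs a minimum share clearly over half.

7. Divide by control sensitivities only if they are stable across specimens and the corrected sum matches G. Otherwise, keep the ranges and consider probing another rRNA region.

8. Rank organs for each species only where the density ranges clearly separate, and retain unresolved organs. Blocks lacking a genus count support detection only.

These calculations have not been validated, so check that rankings repeat on fresh sections. The bounds fail with a third species or unequal detection by the genus probe. Differences between organs also cannot prove competition when infection timing and order are unknown.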